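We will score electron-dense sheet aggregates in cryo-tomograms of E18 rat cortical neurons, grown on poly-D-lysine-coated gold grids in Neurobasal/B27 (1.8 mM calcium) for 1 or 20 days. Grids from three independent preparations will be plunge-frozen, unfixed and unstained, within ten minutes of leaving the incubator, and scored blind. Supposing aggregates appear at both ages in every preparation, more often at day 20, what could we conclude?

Let's start with what could put dense sheets in these images. We have no fixative, stain or dehydration, so the usual processing deposits are excluded. We do have calcium, phosphate and bicarbonate in the medium, and its pH rises outside the incubator, so could mineral form just before freezing? That is plausible for deposits on the grid or cell surface. But a tomogram lets us see whether a sheet lies inside a cell or organelle, and building substantial enclosed sheets within ten minutes in intact cells is much less likely. Both ages also get the same handling, so we would need an additional age-dependent response to explain the difference.

Next we ask whether we are sampling like with like. At day 1 we have short neurites and growth cones, while at day 20 we have a dense network, and we can only image its thin parts. If each older tomogram holds twice as much cellular material, we could double the count with no change in abundance. That could matter for a modest difference, so we should express counts per imaged cell volume or relevant organelle, which the same tomograms allow.

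Finally, could culture itself promote them? The 1.8 mM calcium is somewhat above the roughly 1.2 mM free in brain fluid, but it is an ordinary culture level and hardly an overload. Still, every cell has been dissociated and grown in this medium, which limits how far we can generalise.

So, with the sheets located inside cells and the difference holding for comparable material, we could conclude that they are a reproducible feature of these cultured neurons, present by day 1 and more frequent by day 20, without needing fixation, staining or prolonged culture to appear. We couldn't yet say that they occur in the brain, signal ageing or damage, or consist of calcium phosphate. Composition would need elemental analysis or diffraction, and occurrence in vivo would need vitrified tissue.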